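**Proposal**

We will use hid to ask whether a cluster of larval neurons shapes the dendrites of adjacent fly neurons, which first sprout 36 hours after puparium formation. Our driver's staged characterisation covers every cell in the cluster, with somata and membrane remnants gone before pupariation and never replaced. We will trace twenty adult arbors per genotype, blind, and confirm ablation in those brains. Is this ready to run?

**Review**

I paused at the adult confirmation of a removal that must act much earlier. Targets that outstay their expected departure can go on functioning and conceal their own importance. In pupal T4 neurons, hid can leave half the membrane signal two days after onset, which probably softens the effect on growing neighbours.

That problem requires some target material to overlap with growth. Here every cell and its remnants have disappeared at least a day and a half before sprouting, so nothing is left to provide contact. The plan is ready. Use the proposed driver, trace the arbors alongside controls, and keep the adult check as routine confirmation.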